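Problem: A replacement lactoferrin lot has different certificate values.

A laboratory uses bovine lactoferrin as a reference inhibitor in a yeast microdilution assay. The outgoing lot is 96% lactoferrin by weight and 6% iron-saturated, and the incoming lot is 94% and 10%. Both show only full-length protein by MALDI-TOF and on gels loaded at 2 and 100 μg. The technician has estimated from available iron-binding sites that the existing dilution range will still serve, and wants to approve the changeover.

A hasty rejection of the new lot would treat a small certificate difference as a meaningful loss of potency. Estimates from binding capacity do fail when one preparation is rich in fragments and the other is largely intact. Their MICs can then lie an order of magnitude apart at similar iron saturation, and source and iron must be varied separately. Here, both lots show only intact protein, even in the overloaded lanes where minor fragments would appear. The technician's estimate is reasonable, and a routine changeover check is enough.

1. Calculate relative capacity as purity × (1 − fractional saturation). The outgoing lot gives 0.96 × 0.94, or about 0.90. The incoming lot gives 0.94 × 0.90, or about 0.85.
2. Divide the old value by the new one. The predicted MIC rises by about 7%, far less than a twofold dilution series can resolve.
3. Make fresh stocks of both lots in the usual way and verify their protein concentrations.
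4. Keep the existing range, provided it extends beyond the established MIC. Intact lactoferrin is a fairly weak inhibitor, so values in the hundreds of μg/ml are no cause for alarm.
5. Run the lots side by side in replicate, using the same inoculum, medium and endpoint. Include growth and sterility controls.
6. Approve the replacement if the MICs agree within the laboratory's normal tolerance, commonly one doubling dilution. A shift of one well does not establish a real difference.

If a larger shift appears, check stock preparation, inoculum density and iron contamination of the medium, then repeat the run. Nothing in the present data calls for depleted and loaded portions or for size fractionation. File the gel images and spectra with the lot record so that the next delivery can be compared with them.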